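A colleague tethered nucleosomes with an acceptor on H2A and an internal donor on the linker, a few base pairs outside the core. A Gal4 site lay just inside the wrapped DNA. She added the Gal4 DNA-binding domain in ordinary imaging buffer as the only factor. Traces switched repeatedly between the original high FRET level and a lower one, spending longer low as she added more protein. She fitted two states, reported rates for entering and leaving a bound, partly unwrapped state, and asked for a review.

Traces like these arise when the outer stretch of DNA briefly peels off the octamer and a protein captures the exposed site. The dyes stay apart while the protein is bound, then come together when it leaves and the DNA rewraps.

Repeated rises and falls deserve suspicion in a different experiment, where a remodeller draws a linker dye into the core. The dye may resist entry and make the DNA slip back, while enzyme binding alone can mimic part of the rise. Findings on obstruction are sparse and mixed, so readers doing that experiment should check labelled against unlabelled substrate on a native sliding gel.

Her chamber contains no motor. Nothing threads the donor into the core, and the response to binding is exactly what she set out to measure. The two-state analysis is appropriate, and it can be completed in the normal way.

1. Correct the intensities for background, leakage and detection efficiency. Calculate FRET as acceptor intensity divided by the sum of donor and acceptor intensities.
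2. Keep molecules with one donor and one acceptor, and analyse a single H2A labelling class.
3. Remove blinks and end each trace at its first bleaching event.
4. Fit a two-state hidden Markov model and collect the dwell times, allowing for those cut short by the ends of the record.
5. Check that each dwell distribution is roughly exponential and that typical dwells last several frames. Take each rate as the reciprocal of the fitted lifetime.
6. Plot both rates against Gal4 concentration. For simple binding well below saturation of the capture step, the high-to-low rate should grow linearly while the low-to-high rate stays constant.

She can report the slope of the first plot as the apparent association rate constant, and the level of the second as the dissociation rate. Her interpretation stands.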